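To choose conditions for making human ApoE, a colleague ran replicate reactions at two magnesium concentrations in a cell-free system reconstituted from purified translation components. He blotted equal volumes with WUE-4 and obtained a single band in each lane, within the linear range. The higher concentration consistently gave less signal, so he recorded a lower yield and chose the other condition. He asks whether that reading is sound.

WUE-4 gives less signal for ApoE that carries sialic acid, so samples from mammalian cells can need neuraminidase digestion before their amounts are compared. A system built from purified translation components has no glycosylation machinery, however, and neither magnesium concentration can produce sialylated protein. Digestion would add nothing here, and his reading is sound. He should subtract background, average the replicates and report the ratio of the two means as the relative yield. The lower magnesium concentration is the right choice on these data.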